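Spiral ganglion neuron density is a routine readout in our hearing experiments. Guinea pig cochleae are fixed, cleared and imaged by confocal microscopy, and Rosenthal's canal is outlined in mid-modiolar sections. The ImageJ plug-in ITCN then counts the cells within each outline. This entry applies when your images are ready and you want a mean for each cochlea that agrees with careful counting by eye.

1. Look for a threshold field. The official ImageJ website's version reportedly lacks one and runs at 0.0, counting roughly 1.6 times the manual number even with correct size settings.
2. Use the UC Santa Barbara version at 0.1, because this approximates manual counting.
3. If recounting is impossible, multiply whole-cochlea means obtained at 0.0 by 0.63 to offset the excess. Never apply this to counts made at 0.1.
4. Check identical areas blind by hand, since the factor has limited support. Prefer your own ratio of manual to automated totals.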